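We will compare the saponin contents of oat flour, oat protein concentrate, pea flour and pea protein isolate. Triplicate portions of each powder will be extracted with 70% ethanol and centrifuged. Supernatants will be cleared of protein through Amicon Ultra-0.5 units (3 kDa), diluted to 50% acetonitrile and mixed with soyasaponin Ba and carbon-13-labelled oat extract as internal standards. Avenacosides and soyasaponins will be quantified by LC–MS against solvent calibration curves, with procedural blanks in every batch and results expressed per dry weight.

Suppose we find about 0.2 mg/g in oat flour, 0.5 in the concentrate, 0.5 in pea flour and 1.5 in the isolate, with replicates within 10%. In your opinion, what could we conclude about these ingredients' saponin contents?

I'll follow the saponins from the powder onward. Seventy percent ethanol is a suitable extractant, and although some will stay with the pellet, I would expect that loss to be modest. In pea, much of the native saponin is the DDMP conjugate, which processing converts to saponin B. Unless both are counted, the isolate could look richer simply because more is in the measured form.

Next the supernatant meets a 3 kDa membrane. These saponins weigh about 0.9–1.2 kDa, so nominally they pass, and this much ethanol should break up micelles. But a cut-off is a gradual curve, rated in water, and these are bulky, solvated glycosides at a third of the rating. In 70% ethanol the membrane may also behave more tightly, and co-extracted protein and lipid can foul it. Some saponin also stays in the retained liquid, although that only lowers the filtrate concentration if the membrane is rejecting it. I think losses of tens of percent or more are plausible, and they need not be equal across compounds or powders.

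Would anything reveal that? The internal standards go in after filtration, so they correct only for later losses and ionisation. The solvent calibrants never meet the membrane, blanks reveal only contamination, and a consistent loss gives tight replicates. A filter passing half the saponin would halve every result with all the checks looking fine.

I would therefore treat these numbers as filtrate measurements that probably underestimate the true contents. The apparent 2.5- to 3-fold enrichment in the protein products is more likely to survive in direction, provided both pea forms are counted, but the ratios and the oat–pea comparison are unvalidated. Before reporting contents, I would compare filtered with merely centrifuged aliquots of each extract and spike analytes before filtration. If losses appear, I would drop the filter and add internal standards at extraction.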